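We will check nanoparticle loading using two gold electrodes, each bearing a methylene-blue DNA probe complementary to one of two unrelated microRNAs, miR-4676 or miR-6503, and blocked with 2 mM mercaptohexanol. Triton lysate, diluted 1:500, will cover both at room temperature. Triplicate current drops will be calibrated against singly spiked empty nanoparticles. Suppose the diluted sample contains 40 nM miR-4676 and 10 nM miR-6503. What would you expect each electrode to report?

Hybridisation stiffens each probe and holds its methylene blue further from the gold, slowing electron transfer and lowering the current. The two microRNAs are unrelated, so each probe should bind its own target with negligible cross-reaction, even with one in fourfold excess.

The component most likely to interfere is Triton, which could adsorb to the monolayer and shift the current. However, a 1:500 dilution would take a typical 1% lysis mixture to about 0.002%, well below its micelle concentration, and mercaptohexanol limits adsorption. Identically processed, spiked empty nanoparticles also carry the same detergent and particle material, so the calibration absorbs what little effect remains.

Both currents should fall, with a larger fractional drop for miR-4676 if the probes have similar affinities. The raw drops need not differ fourfold, because binding curves flatten as probes fill. Read within their own calibration ranges, the electrodes should report about 40 nM miR-4676 and 10 nM miR-6503, corresponding to 20 μM and 5 μM in the undiluted lysate.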